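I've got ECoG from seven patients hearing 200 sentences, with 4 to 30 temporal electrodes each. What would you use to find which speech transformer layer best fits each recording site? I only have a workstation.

I'd fit a ridge encoding model from each layer to each electrode's high gamma activity, and compare layers on held-out sentences. This gives an answer per site, regardless of how many electrodes a patient has, and runs comfortably on a workstation.

- Extract the 70 to 150 Hz envelope after rereferencing and removing line noise and bad or epileptic channels. Downsample to the model's frame rate, which is 50 Hz for HuBERT or wav2vec 2.0. Either base model is a good start and can run on a CPU.
- Cache the activations, standardize them, and reduce each layer to about 100 principal components, fitting both steps on training data only. Add lags from 0 to 400 ms in 40 ms steps.
- Use five folds split by whole sentence, keeping any repeats together, since neighbouring time points leak information. Tune the penalty per electrode and layer in an inner loop, trying log-spaced values from 1 to 10^8. The himalaya package fits all of a patient's electrodes at once.
- Score by held-out correlation, and compare against a spectrogram plus onset baseline. Drop the first 500 ms of each sentence as a check, because onset responses can make every layer look good.
- Keep electrodes that beat a sentence-shuffled null, taking the maximum across layers in each shuffle. Bootstrap sentences 1,000 times for an interval on each peak, since adjacent layers often tie.

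If peaks are unstable, pool into early, middle and late layers. Banded ridge is better if you want to know what a layer adds beyond acoustics. Representational similarity analysis (RSA) suits regional questions with dense coverage, but four electrodes give it little to work with. Report each peak as the best layer under ridge, since a method that doesn't reweight features, such as RSA, may prefer another however tight your interval is. For group claims, include patient as a random effect.

Check audio alignment first by confirming that responses follow sentence onset by roughly 50 to 200 ms. These models also see future audio, so use past-only input windows if you want to interpret latencies.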